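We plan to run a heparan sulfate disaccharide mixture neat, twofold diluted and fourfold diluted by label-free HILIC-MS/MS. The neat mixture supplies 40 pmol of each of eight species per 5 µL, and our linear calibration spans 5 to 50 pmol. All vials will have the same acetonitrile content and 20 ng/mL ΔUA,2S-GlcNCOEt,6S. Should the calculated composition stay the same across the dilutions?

You are lowering the analytes while holding a similar compound steady. That arrangement distorts proportions when a real signal sinks towards the background supplied by the steady component. With your standard, the vulnerable species is ΔUA,2S-GlcNAc,6S, which can become unmeasurable below roughly 0.25 pmol, probably owing to an impurity in the spike. Its apparent share then climbs with dilution.

Your weakest injection, though, contains 10 pmol of it, forty times that level. The entire spike is only about 0.17 pmol, so a minor contaminant within it is negligible, and every dilution lies inside your linear range.

Expect about 12.5% for each disaccharide at all three strengths, within ordinary injection scatter. Keep the spike as planned and read the amounts from your usual curves.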